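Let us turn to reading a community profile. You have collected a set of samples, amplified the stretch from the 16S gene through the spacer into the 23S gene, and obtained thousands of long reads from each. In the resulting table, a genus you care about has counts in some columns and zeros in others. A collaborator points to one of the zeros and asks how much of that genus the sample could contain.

Sampling theory suggests three divided by the read count, N. But that assumes your organism is recovered as readily as its neighbours. Allow for its relative recovery, r, and the 95% limit becomes roughly 3/(N × r). Since r can approach zero, even a genus at ten percent can vanish. Seeing it in another column does not tell you its recovery in this one.

So put a mock community through the entire workflow, remembering that it vouches only for its own strains. Search your unfiltered reads, unassigned variants and neighbouring genera. Above all, assay the same DNA with other primers, using short-read 16S or targeted plus total bacterial qPCR, with positive controls and extraction blanks. A signal well above the blanks overturns your zero. Otherwise, that assay's validated detection limit, as a fraction of 16S copies, supplies the ceiling.

Without that test, say "not detected, abundance unknown" and offer no percentage. Laboratories have had mixed experiences, and we do not know how common severe losses are, so check your own system.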